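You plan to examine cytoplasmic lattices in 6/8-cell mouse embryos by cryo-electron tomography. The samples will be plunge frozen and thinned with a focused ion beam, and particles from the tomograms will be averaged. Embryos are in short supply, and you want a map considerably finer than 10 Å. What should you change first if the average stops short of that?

Freeze isolated blastomeres in 2.33% each of DMSO and ethylene glycol. They vitrify reliably, give better contrast than intact embryos at 7.5% each, and yield more lamellae per embryo. The reduced dose probably helps the images, although imaging hardware and milling could account for much of the improvement. Keeping 7.5% for single cells supplies about triple what they need, an excess that no ice check will flag.

Remove the zona, digest in 0.5% trypsin with 1 mM EDTA for up to 2 minutes at 37°C, and wash in 4% BSA with 0.5 mM EDTA. Separate the cells with a 50 µm pipette. Incubate in KSOM with 1.75% of each cryoprotectant, then 2.33%, for 3 minutes apiece. Space the cells out, blot for 6 seconds, and plunge within about 10 minutes of starting dissociation.

These conditions apply to CD-1 cells on 200-mesh gold R2/2 grids in a Leica EM GP2, so confirm vitrification on other setups. Unless you need cell contacts or whole-embryo organization, switch to blastomeres and mill automatically.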